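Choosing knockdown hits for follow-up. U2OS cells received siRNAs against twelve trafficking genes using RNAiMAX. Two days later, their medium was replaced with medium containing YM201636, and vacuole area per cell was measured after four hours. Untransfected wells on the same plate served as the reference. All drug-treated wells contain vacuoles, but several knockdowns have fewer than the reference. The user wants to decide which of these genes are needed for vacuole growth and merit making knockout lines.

Repeat the treatment before choosing genes. YM201636 can precipitate with leftover transfection reagent, so underdosed wells may resemble hits. Visible vacuoles do not exclude this, since even 100 nM causes mild vacuolation in HeLa cells.

Wash every well, including controls, at least three times with warm, drug-free complete medium, then add inhibitor diluted in fresh medium. Three washes is a precaution based on bench observation, so inspect for crystals and compare mock-transfected with untransfected wells. If particles appear or the mock responds less, wash more. Pursue genes whose effect persists against non-targeting siRNA.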